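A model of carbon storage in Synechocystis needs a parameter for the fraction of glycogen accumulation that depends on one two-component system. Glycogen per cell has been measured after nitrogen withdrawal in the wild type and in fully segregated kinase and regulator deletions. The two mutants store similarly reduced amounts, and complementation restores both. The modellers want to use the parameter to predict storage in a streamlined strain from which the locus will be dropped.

The usual estimate averages the two mutants' deficits, but this assumes that the protein left in each does nothing.

Let W be wild-type glycogen and S the amount lost when the whole system is absent. Without its kinase, the regulator may remain phosphorylated by other donors, causing an extra loss R. Without its regulator, the kinase may phosphorylate other targets, causing an extra loss K.

The kinase mutant therefore stores W − S − R, and the regulator mutant stores W − S − K. Their agreement shows only that R and K are similar, so S could be zero. Complementation removes both losses at once and cannot separate them.

Deleting both genes eliminates R and K, leaving D = W − S. The required fraction is therefore (W − D)/W.

Measure D in an unmarked double deletion alongside the other strains, and confirm that restoring both genes rescues any deficit. Treat the fraction as negligible only if its confidence interval excludes a meaningful loss. These leftover effects are poorly documented, so check their size by comparing each single with the double.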